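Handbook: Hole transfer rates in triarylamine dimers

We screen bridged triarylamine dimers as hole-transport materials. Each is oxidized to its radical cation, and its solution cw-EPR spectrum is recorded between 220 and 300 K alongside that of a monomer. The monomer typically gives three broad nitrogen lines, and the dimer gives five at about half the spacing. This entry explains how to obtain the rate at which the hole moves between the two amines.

Measure the hidden proton couplings by ENDOR, exchange them explicitly alongside nitrogen, and refit the residual line width before fitting any rate. Hopping narrows the protons' contribution by up to √2, so treating it as fixed broadening can spoil fits or inflate rates.

A good fit with halved nitrogen couplings and unchanged widths proves neither negligible protons nor fast exchange, because finite hopping adds broadening that can cancel the narrowing.

1. Compare monomer and dimer near-infrared bands. EPR narrowing alone cannot distinguish hopping from coherent delocalization, where this model does not apply.
2. Fit the resolved couplings of a monomer that includes the linker, since the linker can carry spin.
3. Record frozen-solution ¹H ENDOR of both compounds, for example Q-band Mims at 80 K. Matching spectra support transferring the monomer's couplings.
4. Simulate the ENDOR from DFT couplings, because DFT can overestimate linker spin. If necessary, fit the core spin fraction, preserving each fragment's pattern, and recalculate tensors with distributed point dipoles. These are traceless, so add contact terms, such as rescaled DFT values.
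5. Add the largest isotropic proton couplings to the exchange model. Each nucleus couples only while the hole occupies its site.
6. Refit the monomer's residual width at every temperature with this model at negligible exchange. The apparent width already contains the protons, so reusing it counts them twice.
7. Fix those widths and fit only the rate k to the dimer. Gauge uncertainty from the rates that raise the root-mean-square deviation by 5%.
8. Measure a similarly sized, fully delocalized dimer. Exclude temperatures where it broadens from Eyring analysis, since slow tumbling can be mistaken for slow hopping.

The evidence for this procedure is narrow, and the cancellation and bias direction are theoretical inferences. Fit with and without protons to measure your own bias.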